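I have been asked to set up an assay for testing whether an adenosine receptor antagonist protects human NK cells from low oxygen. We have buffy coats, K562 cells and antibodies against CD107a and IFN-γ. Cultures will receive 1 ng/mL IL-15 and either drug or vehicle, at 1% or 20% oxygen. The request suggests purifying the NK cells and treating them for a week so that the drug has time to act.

I should use whole PBMCs and do the flow assay on day 3. I can only detect protection if the vehicle cultures show a deficit, and both suggestions work against that. Enriched NK cells respond to K562 about equally at the two oxygen levels on day 3 or day 7. In whole PBMCs, the early suppression disappears by day 7 for CD107a and reverses for IFN-γ, probably because the well-oxygenated cells divide and their cytokine production drops.

My first job is a vehicle-only pilot on a few donors, harvested on both days. The evidence is slim, and day 3 is only the better of those two times. Chamber pressure can also increase degranulation, so I need to see the pattern on our equipment.

I will stain with a division-tracking dye before plating. At harvest, I will incubate cells with and without K562 for five hours, keeping them at the oxygen level they grew in. From the percentages of positive NK cells, I will work out this ratio for each donor, separately for drug and vehicle:

(with targets − without targets at 1%) / (with targets − without targets at 20%).

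I need the two arms on the plot too. A drug that merely lowers the 20% response would improve the ratio while protecting nothing. What I want is a higher response at 1%.

If hypoxic IFN-γ comes out on top, I will compare cells within the same division peak and see whether the gap contracts. That check also matters if the drug changes proliferation.

The week-long cultures still have a use. Killing remains impaired on day 7, so I will test protection then by measuring target death, with granzyme B as support. Normal CD107a would not be enough. If we later move to high-dose IL-15 or feeder-expanded cells, I will have to establish the timing again.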